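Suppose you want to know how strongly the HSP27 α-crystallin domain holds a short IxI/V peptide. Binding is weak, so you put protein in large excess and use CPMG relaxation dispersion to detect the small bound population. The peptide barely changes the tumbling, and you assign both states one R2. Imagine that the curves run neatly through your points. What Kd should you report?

You cannot tell from those curves alone. For this complex, the neat fit puts Kd about an order of magnitude above what a titration gives. Its shift differences are correct, so checking them will not alert you.

Remember that mass is only one contributor to R2. We suspect that the bound peptide switches between conformations, making the complex relax faster, and that a model denied this option settles for too little complex. We know of the discrepancy in this one domain, so please don't make it a law for all proteins.

Here is what you do. Titrate to around 95% saturation, recording HSQC spectra, and extract a second Kd. Watch whether the groove peaks recover. If they stay weak and the affinities conflict, check your concentrations, because any missing peptide would be disguised as relaxation in the next step. Now calculate the bound population from the titration Kd, fix it, and float the bound R2. One model will then accommodate both experiments. Since you supplied its affinity yourself, the Kd to report is the titration's.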